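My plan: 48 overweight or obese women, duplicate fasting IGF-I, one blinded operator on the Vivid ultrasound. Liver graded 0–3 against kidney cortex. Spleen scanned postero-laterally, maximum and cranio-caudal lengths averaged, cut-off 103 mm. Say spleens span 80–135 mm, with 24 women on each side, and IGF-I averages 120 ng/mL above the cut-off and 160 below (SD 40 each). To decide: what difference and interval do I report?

I start with IGF-I, which comes mostly from the liver and circulates largely attached to binding proteins. The assay has to release it, and any left bound could be missed. To create this gap, though, recovery would have to be about 25% lower in the women with larger spleens. That is unlikely with a standard assay that dissociates and blocks the binding proteins. The duplicates are then averaged into one value per woman, leaving 48 observations.

On the ultrasound side, two lengths become one average, and that average becomes a category. An error of a few millimetres could move women near 103 mm into the wrong group, but the range spans 55 mm, and with a blinded operator such errors should blur the contrast slightly. Splitting also discards size information, although the comparison remains valid provided the cut-off was not chosen to maximise the IGF-I gap. The even split is consistent with a simple median.

The final comparison leaves out age, adiposity and liver grade. Fatty liver in particular can accompany both a larger spleen and lower IGF-I, and could account for much of the association. That matters for a causal or independent effect, but it does not invalidate the observed group difference.

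The difference is 120 minus 160, or −40 ng/mL. Its standard error is 40 times the square root of 2/24, about 11.5 ng/mL. With 46 degrees of freedom, the t multiplier is 2.01, giving a margin of about 23 ng/mL.

I would report that mean IGF-I was 40 ng/mL lower in women with averaged spleen length above 103 mm, with a 95% confidence interval of 17 to 63 ng/mL lower (p about 0.001), and describe it as an unadjusted association.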